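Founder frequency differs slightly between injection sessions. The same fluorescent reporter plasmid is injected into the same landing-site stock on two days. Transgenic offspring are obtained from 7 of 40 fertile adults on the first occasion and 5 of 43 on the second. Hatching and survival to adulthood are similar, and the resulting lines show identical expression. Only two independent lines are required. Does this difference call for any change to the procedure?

No change is needed. The founder frequencies are about 18% and 12%, and a gap that size arises readily by chance with around 40 adults per session (Fisher's exact test gives a p value of roughly 0.5). Both are workable rates for landing-site integration, and the similar survival and identical expression give no hint of a fault.

With twelve founders for the two lines required, the injections are finished, and what remains is routine:

1. Choose lines from two different founders, from either day. Siblings from one founder may share an integration event, so they do not count as independent.
2. Establish each from a single transgenic offspring crossed to a balancer stock, and remove the integrase source if it is still present.
3. Confirm integration by PCR across the attL and attR junctions.
4. Keep one or two spare lines until the chosen pair are verified and breeding well, then discard the rest.

For future constructs of similar size, plan around the pooled rate of about 14%. At that rate, 30 to 40 fertile adults give roughly a 95% or better chance of at least two founders. The procedure would only deserve another look if several sessions gave almost none, in which case DNA quality and the integrase stock are the first things to check.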